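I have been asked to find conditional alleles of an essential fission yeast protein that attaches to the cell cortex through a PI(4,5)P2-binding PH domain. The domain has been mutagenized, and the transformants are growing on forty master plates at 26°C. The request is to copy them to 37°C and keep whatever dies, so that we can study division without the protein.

That plan assumes that anything failing at a milder temperature also fails at 37°C. In budding yeast, though, mutants altered near a lipid pocket can stop growing at 35°C and recover at 37°C, possibly because heat raises PI(4,5)P2 enough to offset weak binding. I would throw such colonies away as healthy, and no retest could bring them back.

So the first replication is what I must change. I will copy every master to 26, 35, and 37°C in verified incubators, score once wild type has grown, and keep colonies that grow cool but fail on either warm plate. Then I will spot them beside wild type at 26, 30, 35, and 37°C, repeat any reversal, and record all four scores. Each allele's restrictive temperature will be wherever it grows worst while wild type remains healthy.

The precedent is only a few related alleles in another species, so I cannot assume that 35°C is best here. Keeping both warm plates lets my own library answer that.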